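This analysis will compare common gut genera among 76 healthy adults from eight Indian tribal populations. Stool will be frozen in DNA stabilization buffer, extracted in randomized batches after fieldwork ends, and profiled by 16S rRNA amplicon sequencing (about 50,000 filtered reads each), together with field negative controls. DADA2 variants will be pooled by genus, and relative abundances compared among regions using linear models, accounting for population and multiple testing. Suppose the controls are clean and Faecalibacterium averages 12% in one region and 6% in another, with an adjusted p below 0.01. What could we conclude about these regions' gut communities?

Amplicon sequencing estimates each genus's share of the 16S gene copies recovered from a sample. That share depends on how readily the cells lyse, how well the primers match and how many copies of the gene each genome carries, so it can differ from the true share of cells. Could those biases produce the Faecalibacterium result? They would have to act very differently in the two regions. Here, every sample receives the same preservation, extraction and primers, and randomized batches keep processing from tracking geography. Faecalibacterium is also readily amplified by standard primers, and pooling variants by genus further smooths small differences among strains. A shared bias may shift both percentages and modestly alter their ratio, but it is an unlikely source of a twofold gap. Counting error is negligible, since 12% and 6% represent about 6,000 and 3,000 reads per sample, and clean controls argue against contamination.

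We will therefore read the result as a real regional difference: among the populations sampled, Faecalibacterium makes up about twice as large a share of the gut bacterial community in the first region as in the second. Because the model accounts for population and multiple testing, the adjusted p below 0.01 is good evidence against chance. We will report a difference of six percentage points in relative abundance, with its confidence interval and the population means, as a compositional feature distinguishing the two regions.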